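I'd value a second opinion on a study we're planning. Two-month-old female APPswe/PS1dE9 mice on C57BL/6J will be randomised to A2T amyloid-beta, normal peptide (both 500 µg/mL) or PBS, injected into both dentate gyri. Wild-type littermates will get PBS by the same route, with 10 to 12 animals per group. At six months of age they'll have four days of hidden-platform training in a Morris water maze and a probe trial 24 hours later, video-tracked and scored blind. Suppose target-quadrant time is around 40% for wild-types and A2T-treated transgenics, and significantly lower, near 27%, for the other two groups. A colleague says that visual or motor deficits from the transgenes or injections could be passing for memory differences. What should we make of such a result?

Your colleague's concern is reasonable in principle, because a mouse that sees or swims poorly can score near the 25% chance level whatever it remembers. To explain this pattern, though, the deficit would have to affect two transgenic groups severely while sparing the third.

The injections are a poor candidate. Every group has the same surgery, four months before testing, and the injected wild-types still find the right quadrant. Toxicity from normal peptide cannot explain why PBS-treated transgenics do equally badly. The transgenes are also a poor candidate, since the A2T group carries them and performs like wild-types. C57BL/6J mice are pigmented and lack the rd1 retinal degeneration allele that troubles some other backgrounds, and this line is not expected to have disabling visual or swimming problems at six months. You would need both an unexpected sensory or motor deficit and its correction by a peptide delivered to the dentate gyrus. An effect on hippocampal function is much more plausible.

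Subtler differences in speed or motivation are possible, but quadrant preference is much less sensitive to speed than escape latency is. Your tracks will already show swim speed, floating and wall-hugging, and it would take a conspicuous difference to account for a fall from 40% to 27%.

I would read the result as A2T peptide preserving spatial learning and memory in these female transgenics at six months, with no such benefit from normal peptide. Report swim speed and the training curves alongside it. A visible-platform session after the probe would be cheap reassurance, but the design is sound as planned.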